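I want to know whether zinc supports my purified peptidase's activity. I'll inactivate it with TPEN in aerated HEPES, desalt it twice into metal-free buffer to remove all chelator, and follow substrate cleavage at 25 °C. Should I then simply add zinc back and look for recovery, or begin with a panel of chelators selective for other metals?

Add zinc back. A broadly acting reagent followed by a rescue can mislead when the rescuer merely disables the reagent. That happens in oxygenated cells, where TPEN traps copper as Cu(II) and added zinc protects the copper by occupying the chelator.

That false rescue requires TPEN and zinc to meet. Yours won't, because the chelator and whatever it captured leave during desalting. Zinc has no TPEN to neutralise and cannot replace lost copper with copper, so recovery would show that zinc itself supports catalysis.

Titrate high-purity zinc into the desalted enzyme, including about one equivalent per site, and compare rates with untreated enzyme and desalted enzyme given buffer alone.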